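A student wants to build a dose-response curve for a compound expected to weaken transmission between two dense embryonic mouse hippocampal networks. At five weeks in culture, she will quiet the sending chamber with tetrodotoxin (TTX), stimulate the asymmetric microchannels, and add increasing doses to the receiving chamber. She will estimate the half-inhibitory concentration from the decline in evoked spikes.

**What threatens her curve?**
Upstream TTX itself removes most downstream responses, probably by blocking the stimulated axons. Little signal would remain for her compound to inhibit.

**Would spontaneous activity alert her?**
No. The receiving chamber keeps its normal spontaneous firing rate.

**How should she quiet the sending chamber?**
The glutamate antagonists CPP and CNQX abolish upstream responses while preserving downstream ones. They are her best bet, although the comparison with TTX involves different culture ages and readouts. She should apply them upstream at 50 µM, keep the downstream fluid about 2 mm higher, and then record her zero-dose reference.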